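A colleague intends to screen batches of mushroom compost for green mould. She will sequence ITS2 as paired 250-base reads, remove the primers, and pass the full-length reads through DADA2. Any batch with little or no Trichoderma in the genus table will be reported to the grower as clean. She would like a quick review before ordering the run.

A hasty report could call a heavily colonised batch clean. In mock communities and ant fungus gardens sequenced with fITS7/ITS4 on a MiSeq, Trichoderma reads turn poor about halfway along. Nearly all its pairs then fail filtering or merging, and the other fungi look more abundant than they are. Relaxing maxEE is unlikely to rescue them, because the pairs that pass still rarely merge.

The essential change is to run the raw files through paired-end Trimmomatic with SLIDINGWINDOW:5:20, which cuts a read where mean quality over five bases falls below 20. In those systems, around 80% of Trichoderma pairs then merge. Primer removal, filtering with truncLen=0, denoising and merging follow as she intended.

How strongly compost profiles are affected remains open, so she should begin with this setting and check it. For a few batches with the worst raw-to-merged retention and one typical batch, she should compare genus counts and variant lengths with and without trimming. If long variants drop out, milder trimming is the first remedy to try. I recommend approving the plan once the trimming step is added.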